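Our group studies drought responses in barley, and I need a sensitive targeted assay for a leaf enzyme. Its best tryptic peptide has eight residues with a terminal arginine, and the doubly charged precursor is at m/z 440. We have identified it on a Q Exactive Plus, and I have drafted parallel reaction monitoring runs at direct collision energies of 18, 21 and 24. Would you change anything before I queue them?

Yes, move the series down to 10, the lowest setting available, and climb in steps of 2 until fragment areas plainly shrink. Your draft surrounds the value converted from NCE 27, yet peptides of this kind generally favor 10-12, probably because harder collisions shatter their useful fragments. All three planned runs could therefore miss the best region. That guidance comes from a single instrument, so plot your own areas against energy. A steady decline from 10 is a valid outcome: use 10 and describe it as a maximum at the instrument limit.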